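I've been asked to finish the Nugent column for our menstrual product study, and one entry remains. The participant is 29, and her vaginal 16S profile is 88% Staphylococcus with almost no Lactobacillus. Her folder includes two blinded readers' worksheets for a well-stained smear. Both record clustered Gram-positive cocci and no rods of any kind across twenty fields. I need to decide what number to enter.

If I were predicting from reads alone, I would expect 0–3, since Staphylococcus-dominated communities most often score there despite the arithmetic. That difficulty comes from treating read proportions as cell counts. Here I already have the counts, with rods and cocci recorded separately, so I can score as usual. Absent Lactobacillus-like rods earn four points, absent small and curved rods earn zero, and cocci add nothing. I'll enter 4, intermediate, and mention the cocci in the comments. A tendency across a subtype gives me no reason to alter a properly read slide.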